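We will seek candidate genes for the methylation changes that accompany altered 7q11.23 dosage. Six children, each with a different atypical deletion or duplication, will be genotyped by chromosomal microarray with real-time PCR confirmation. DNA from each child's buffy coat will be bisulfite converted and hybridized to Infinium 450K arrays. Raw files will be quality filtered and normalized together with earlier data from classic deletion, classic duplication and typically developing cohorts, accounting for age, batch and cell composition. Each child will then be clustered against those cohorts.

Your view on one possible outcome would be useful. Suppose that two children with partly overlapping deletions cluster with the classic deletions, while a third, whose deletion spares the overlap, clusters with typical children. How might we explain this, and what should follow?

The two children with a classic methylation profile share a missing segment that the child with a typical profile retains. This is the pattern expected if reduced dosage of something in that segment drives the signature. The third child also shows that losing the sequence in that particular deletion is insufficient to produce it.

With only three informative children, a sample swap is worth a moment's thought. Exchanging the two who cluster together would change nothing. A misleading result would need a particular mix-up involving another child, which is unlikely when handling only six samples and would also have to yield a coherent genotype pattern by chance. The 450K intensities carry copy-number information that can be matched to the known breakpoints, so identity can be checked from the existing files. There is no reason here to doubt the assignments.

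The inference concerns an interval, which may contain several genes or a regulatory element acting on a neighbour. Its boundaries should be defined from the confirmed breakpoints, and genes with chromatin or transcriptional functions prioritized. Any atypical duplications spanning it can then be examined for the opposite methylation shift, followed by reducing and restoring each candidate's dosage in cultured cells.

The best explanation is that the shared deleted interval contains a dosage-sensitive driver of the methylation changes, and its genes should go forward as the leading candidates.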